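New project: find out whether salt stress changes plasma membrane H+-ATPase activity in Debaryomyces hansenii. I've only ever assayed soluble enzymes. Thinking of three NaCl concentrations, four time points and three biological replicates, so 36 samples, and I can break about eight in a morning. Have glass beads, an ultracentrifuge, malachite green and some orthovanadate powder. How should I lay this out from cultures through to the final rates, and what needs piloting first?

I'd freeze cell pellets at harvest, prepare membranes in batches, and measure vanadate-sensitive ATP hydrolysis. First pilot unstressed and high-salt cells to check breakage, yield, freezing losses and linearity with time and protein. Frozen storage can lower Pma1 activity in crude membranes even with glycerol. Your species may differ, so compare fresh and thawed portions of one prep.

Grow three independent cultures on separate days and split each at mid-log into 0, 0.5 and 1.5 M added NaCl. Sample around 100 OD units at 0, 15, 60 and 180 minutes. Filter quickly and snap-freeze, since washing without glucose can deactivate the pump within minutes. Break six per morning, randomised within each replicate.

Bead-beat cold in 50 mM Tris pH 7.5, 0.3 M sucrose, 5 mM EDTA and protease inhibitors. Clear at 3,000 g for five minutes, pellet at 100,000 g for 45 minutes, and resuspend in buffer with 20% glycerol. Assay that day, or store at −80 °C for matched times if the pilot shows little loss. Add a sucrose gradient only if background dominates.

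Start with 1 to 2 µg protein for 10 minutes at 30 °C in MES pH 6.5, 2 mM ATP and 5 mM MgSO4. Suppress other enzymes with 5 mM azide, 50 mM KNO3 and 0.2 mM molybdate. Run triplicates with and without 100 µM vanadate (stock boiled colourless at pH 10), plus phosphate standards and zero-time blanks, diluting into range. Vanadate also inhibits ABC transporters, so include parallel wells with 40 µM oligomycin to estimate that background.

Report the vanadate-sensitive rate minus the oligomycin-sensitive rate as µmol/min/mg, with cultures as replicates. Salt-induced ENA sodium pumps are also vanadate-sensitive, so confirm increases with a pH profile and Pma1 blot.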